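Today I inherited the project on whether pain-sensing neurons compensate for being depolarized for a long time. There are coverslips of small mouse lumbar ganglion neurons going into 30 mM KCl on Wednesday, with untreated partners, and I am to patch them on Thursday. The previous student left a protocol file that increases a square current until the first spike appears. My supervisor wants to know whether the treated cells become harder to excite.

That file could miss the answer, since a sudden step can squeeze out one spike before sodium channels inactivate. I need to challenge their availability too.

I'll give every cell both shapes from −60 mV: 1 s ramps climbing by 10 pA per sweep to at most 1 nA, then 1 s steps, counting spikes through four times rheobase. My main readouts will be ramp rheobase and how many cells fire to ramps at all. If one fires only to steps, I'll keep it as "above 1 nA," because it may be among the most changed.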